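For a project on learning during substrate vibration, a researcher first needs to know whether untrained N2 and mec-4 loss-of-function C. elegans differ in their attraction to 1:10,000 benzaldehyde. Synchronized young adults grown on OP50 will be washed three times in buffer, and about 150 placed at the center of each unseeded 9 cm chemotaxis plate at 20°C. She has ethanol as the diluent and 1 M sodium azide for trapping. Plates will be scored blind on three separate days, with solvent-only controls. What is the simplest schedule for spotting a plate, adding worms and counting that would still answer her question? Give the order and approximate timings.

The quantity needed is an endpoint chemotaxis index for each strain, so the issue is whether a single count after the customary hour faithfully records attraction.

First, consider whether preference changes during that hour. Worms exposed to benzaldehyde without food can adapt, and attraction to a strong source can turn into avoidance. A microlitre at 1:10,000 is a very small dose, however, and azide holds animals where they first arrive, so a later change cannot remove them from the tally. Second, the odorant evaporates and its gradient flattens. That decline is harmless to the comparison only if both strains begin navigating at the same time. Can a touch-insensitive mutant be assumed to leave the drop as promptly as N2? The genotype alone does not tell us. It is from experiment, rather than from theory, that washed mec-4 animals are known to clump for roughly 15 minutes. The evidence is modest, but missing the freshest gradient could make them look less attracted, even if worms left at the origin were excluded.

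The worms should therefore go on first, with identical timing for both strains. At time zero, put them on an unspotted plate and remove excess liquid. At 15 minutes, confirm that they have separated, then add 1 µL of diluted benzaldehyde and 1 µL of ethanol at opposite marks. At 20 minutes, add 1 µL of azide to each mark, so that nothing is trapped before odor is present. Count blind about two and a half hours later, dividing the difference between the two spots by their sum so that slow worms do not drag the index toward zero.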